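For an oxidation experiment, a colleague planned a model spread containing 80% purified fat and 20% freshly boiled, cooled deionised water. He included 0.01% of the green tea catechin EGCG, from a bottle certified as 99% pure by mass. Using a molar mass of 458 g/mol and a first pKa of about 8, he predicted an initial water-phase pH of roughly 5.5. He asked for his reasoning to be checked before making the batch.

The bottle contains 99% EGCG by mass, so the compound in his calculation is essentially everything he is adding. Predictions from a named active go wrong when it is a minor part of a commercial blend. A tea powder containing only a fifth catechins may also carry stabilising acid and give a pH two or more units below the estimate. His material has no such unexplained bulk, and the ordinary weak-acid calculation is appropriate.

The first step is to find the aqueous concentration. A dose of 0.01% is 0.1 g per kilogram of spread. EGCG strongly favours water over fat, so dividing by the water fraction of 0.20 gives about 0.5 g/L. Dividing again by 458 g/mol gives 0.0011 mol/L.

The second step is to consider the water. Deionised water has no appreciable alkalinity, and boiling removes most dissolved carbon dioxide, so no buffer term is needed.

The third step is to apply the formula pH = (pKa − log C) / 2, with C in moles per litre. The logarithm of 0.0011 is close to −3, so the result is (8 + 3) / 2, or 5.5. Far less than 1% of the EGCG is ionised, which justifies the approximation. An error of 0.4 in the pKa would move the answer by only 0.2, so he is right to quote it as a rough value.

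The last step is the routine reading of the finished spread. He should melt a fresh portion, draw off the water, cool it to room temperature and use a calibrated electrode suited to low-conductivity samples. He should keep the sample covered and read it promptly, because unbuffered water takes up carbon dioxide from the air.

His prediction stands, and he can make the batch as planned.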